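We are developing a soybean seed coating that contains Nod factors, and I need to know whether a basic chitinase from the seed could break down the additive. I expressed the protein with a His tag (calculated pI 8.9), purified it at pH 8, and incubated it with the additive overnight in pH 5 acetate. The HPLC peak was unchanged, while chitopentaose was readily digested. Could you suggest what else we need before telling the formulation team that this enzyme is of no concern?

Hold that message until you have tested a fresh preparation at pH 7. Your workflow can hide Nod factor cleavage while leaving chitin hydrolysis evident, so the chitopentaose control does not clear the enzyme.

Extract cold at pH 7.5 and elute from nickel resin with 600 mM imidazole at that same pH. Straight away, mix in an equal volume of glycerol and bring the pH to 7.0 with 500 mM sodium acetate, pH 4.0. Rehearse on blank buffer, expecting roughly 0.47 volumes. Let strong dilution into the reaction replace dialysis.

Incubate 0.25 µg/mL enzyme with 60 µM additive in 25 mM potassium phosphate, pH 7.0, containing 0.5% DMSO and 10 µg/mL BSA, for 12 hours at 37 °C. Run an empty-vector preparation alongside. Extract with n-butanol, look for new C18 peaks, and identify them by mass spectrometry.

These conditions have support from only one chitinase. If yours remains inactive, test that batch at pH 5, 6 and 7, and at higher concentrations with imidazole-matched controls, before reassuring the team.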